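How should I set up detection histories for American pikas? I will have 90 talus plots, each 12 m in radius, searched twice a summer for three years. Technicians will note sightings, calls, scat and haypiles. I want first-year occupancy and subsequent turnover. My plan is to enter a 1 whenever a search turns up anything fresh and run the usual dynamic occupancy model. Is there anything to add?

Add a second model. Yours allows for overlooked pikas but believes every 1, although a call might come from beyond the boundary or old scat might pass for fresh. Letting each sign have its own true and false detection probabilities brings estimated initial occupancy down by roughly a quarter. Which estimate is closer to the truth is unsettled, because the model could be discounting real sign on lightly used plots.

Enter a separate 0 or 1 for each sign, plot and search, omitting old sign. Have technicians grade every observation too. One scheme treats sightings, fresh mucus-bound scat and fresh scat with a fresh haypile as unambiguous. Calls, fresh haypiles and other fresh scat are ambiguous.

Then fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where y_s is the record for sign s, z is the plot's occupancy that summer, and p_s and f_s are the true and false detection probabilities. Set f_s to zero for unambiguous records so the other rates can be estimated. Rerun with stricter grading and different priors to see how much they matter.

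Finally, fit it with every f_s at zero, and publish the estimates with and without false positives together.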